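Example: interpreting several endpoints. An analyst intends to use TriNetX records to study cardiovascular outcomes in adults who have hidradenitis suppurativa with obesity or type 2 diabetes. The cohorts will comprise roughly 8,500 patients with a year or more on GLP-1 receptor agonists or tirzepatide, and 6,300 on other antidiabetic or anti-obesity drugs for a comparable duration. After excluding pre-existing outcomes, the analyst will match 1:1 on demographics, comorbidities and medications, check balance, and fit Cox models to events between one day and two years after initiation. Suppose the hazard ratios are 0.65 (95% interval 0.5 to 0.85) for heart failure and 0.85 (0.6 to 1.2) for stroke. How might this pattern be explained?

A Cox model compares event rates among patients still at risk at each point in follow-up, and matching makes the cohorts similar in their recorded baseline characteristics. Each endpoint has its own hazard ratio, whose precision depends mainly on the number of events.

Requiring a year of treatment while counting events from day one raises the question of immortal time, since everyone included must have survived and continued treatment for that year. This would manufacture a benefit if only the GLP-1 or tirzepatide cohort had to qualify. Here the comparators need a comparable treatment duration, and both clocks start at initiation, so the guaranteed survival is shared. It tends to lower event rates in both arms. To produce a ratio of 0.65 by itself, early heart failure would have to remove patients much more often from one cohort than the other, and nothing described points to that. The requirement mainly means that the findings apply to people who stay on treatment.

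The heart failure result therefore indicates a roughly 35% lower hazard, with reductions of 15% to 50% compatible with the data. This is biologically plausible, because weight loss, lower blood pressure and reduced inflammation can ease cardiac loading within months. Stroke depends partly on arterial disease that changes over years, and its wider interval suggests fewer events. That interval runs from a 40% reduction to a 20% increase, so it leaves a useful benefit quite possible.

One significant result and one nonsignificant result do not establish that the effects differ. A rough comparison puts these estimates only about 1.2 standard errors apart, well within chance.

The analyst should report that sustained treatment is associated with less heart failure than the comparator drugs, while the stroke result is inconclusive. An earlier effect on heart failure could explain the pattern, as could a similar benefit measured less precisely for stroke.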